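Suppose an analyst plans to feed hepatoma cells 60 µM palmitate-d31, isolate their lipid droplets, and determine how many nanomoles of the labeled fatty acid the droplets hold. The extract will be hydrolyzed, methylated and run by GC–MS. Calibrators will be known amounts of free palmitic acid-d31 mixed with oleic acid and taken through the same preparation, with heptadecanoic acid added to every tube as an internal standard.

**1. How does the signal arise?**

Hydrolysis releases the labeled chains from droplet lipids, and methylation converts them to methyl palmitate-d31. The instrument separates that ester in the gas phase and detects its ions, giving a peak area that tracks its amount.

**2. When are free acid standards a poor model for droplets, and does that apply here?**

They fail when chain order is read from the Raman C–D band of droplets in fixed HeLa cells loaded with palmitate. That band depends on the state of the chains, and DOPC/DPPC-d62 phospholipid mixtures reproduce it much better. Here, sample and calibrator both become the same methyl ester before detection, so their original packing contributes nothing.

**3. How should the analyst calibrate?**

Process a range of calibrators bracketing the expected amount alongside the samples. Divide each labeled ester peak area by the internal standard area, plot that ratio against nanomoles added, and read the unknowns from the fitted line. The analyst should keep the free acid calibrators as planned.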